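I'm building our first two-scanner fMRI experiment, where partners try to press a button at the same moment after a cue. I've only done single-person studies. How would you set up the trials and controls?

I'd have partners press after an unmarked interval of about three seconds following the cue, and compare cooperation with a matched solo task. If they press immediately, similar reaction times produce synchrony without any coordination. If you'd rather let them choose their pace, narrow the winning margin smoothly for responses under about 1.6 seconds, and tell them that responding fast makes the task harder, without giving the formula or breakpoint. How well racing pays varies, so check in your pilot that this penalty is needed and works.

1. For each trial, show the cue, allow five seconds for the press, wait a jittered 2 to 6 seconds, then give 1.5 seconds of feedback showing who was earlier and by how much. Follow with 2 to 8 seconds of fixation. The jitter helps separate pressing from feedback.

2. In the solo control, keep the display and movement the same, but score each person against the clock. Add a computer partner if you want to separate social coordination from adapting to a variable target. Replayed human responses presented as live are better if your question concerns mutual adaptation.

3. Start with four runs of about nine minutes, with conditions in counterbalanced blocks of five trials. That gives roughly 50 trials each for three conditions. Around 30 pairs is a reasonable budgeting figure, pending a power analysis.

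4. Have one computer control both displays and log both button boxes and both scanners' volume triggers. Across sites, schedule cues locally on synchronized clocks. Measure display and button delays at each end.

5. Match the sequences, ideally with a TR near one second and 2.5 to 3 mm voxels, and balance any roles across scanners.

6. Compare real pairs with shuffled pairs, always taking one person from each scanner. Shared cues alone make brains correlate, so reuse the same schedules across pairs, shuffle within a schedule, and examine coupling after modeling task responses and motion. Record pulse and breathing too.

Pilot outside the scanners first, checking that partners adjust to each other's previous press and beat shuffled pairs. Then rehearse in both scanners, including how you'll restart when one aborts a run.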